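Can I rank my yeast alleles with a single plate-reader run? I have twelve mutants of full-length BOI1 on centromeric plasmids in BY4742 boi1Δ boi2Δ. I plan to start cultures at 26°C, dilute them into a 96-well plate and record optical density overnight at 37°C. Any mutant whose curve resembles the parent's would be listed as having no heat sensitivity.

Best answer: That run could list real conditional mutants as healthy. On agar, some plasmid-borne, full-length BOI1 alleles in your background grow at 26°C, fail at 35°C and grow quite well at 37°C.

Keep the starters at 26°C and make 35°C your default test, measuring the temperature in the wells. Also spot identical serial dilutions of mutants and parent on matched agar plates, and give them two days at measured temperatures of 35°C and 37°C. A mutant that is clearly better on the hotter plate, while the parent grows well on both, cannot be judged from 37°C alone.

Follow-up: Is 35°C sure to work in the reader?

Reply: You can rely on it as a workable restrictive temperature for these alleles on agar. The pattern I described comes from plates, so an overnight liquid run at 35°C is something to try and check against your spots. If the curves show the same mutants failing, rank them in the reader. Otherwise, rank them from the 35°C plates.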